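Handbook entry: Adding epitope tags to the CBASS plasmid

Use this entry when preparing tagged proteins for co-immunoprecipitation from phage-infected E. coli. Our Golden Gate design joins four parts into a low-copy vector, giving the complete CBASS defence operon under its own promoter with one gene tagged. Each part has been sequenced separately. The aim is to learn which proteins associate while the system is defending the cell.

1. Transform the reaction directly into a strain known to keep this operon intact and restrict phage. Even one passage through an untested cloning strain can select broken copies, probably because the active system harms some hosts.
2. If no suitable strain is known, try the untagged assembly in several and compare the fractions of intact, active clones. Competence does not predict tolerance.
3. Sequence several entire plasmids, because verified parts can acquire damage later.
4. If different inactivating changes keep appearing, change hosts first. Further colonies will have faced the same selection.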